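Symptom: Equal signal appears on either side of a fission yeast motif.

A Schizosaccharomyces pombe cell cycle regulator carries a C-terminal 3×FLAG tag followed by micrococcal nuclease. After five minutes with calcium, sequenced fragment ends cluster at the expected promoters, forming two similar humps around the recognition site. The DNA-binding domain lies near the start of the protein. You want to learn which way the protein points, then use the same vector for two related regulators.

Most people would first delete the epitope to pull the nuclease closer. That may leave both humps unchanged, because a long flexible stretch of the protein probably sets the reach. In the related regulators, it could stop cleavage altogether if a folded domain keeps the tagged end away from DNA. The more promising change is to move the nuclease.

1. Examine the domains of each regulator and choose the end held closest to bound DNA. Here, build an N-terminal fusion and compare it with the existing strain.
2. Retain roughly 33 mostly hydrophilic residues in the common vector. Eight vector-encoded residues, 3×FLAG and a few joining residues will do. At either terminus, the epitope belongs between the two partners.
3. If you still want a short linker, pair it with the long one for every protein. Expression without cutting calls for more length before any verdict on binding.
4. Stop digestion at about 30 seconds and use that sample for both sites and direction. Judge direction only at motif matches with p < 0.001, as weaker matches may lose the bias.
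5. Orient 100 bp windows by motif strand and average fragment ends at each base. Scale as counts × genome size / mapped fragments, then subtract free nuclear nuclease treated the same way.
6. Confirm that known sites exceed random regions, on the order of tenfold or more. A dominant flank then indicates orientation. Two equal flanks remain compatible with oriented binding, and internal cuts in a two-part motif may reflect an accessible spacer.
7. If you add a 20-minute digest, verify its poor-motif peaks by another assay. The free enzyme cannot rule out incidental cutting near occupied sites. Search and align random sites exactly as you did the peaks. Similar DNA shape in both sets, with the peaks lying closer to strong sites, is grounds for caution.

These recommendations have limited support, all from budding yeast, and switching ends does not guarantee asymmetry. Use the paired constructs to check them in your cells.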